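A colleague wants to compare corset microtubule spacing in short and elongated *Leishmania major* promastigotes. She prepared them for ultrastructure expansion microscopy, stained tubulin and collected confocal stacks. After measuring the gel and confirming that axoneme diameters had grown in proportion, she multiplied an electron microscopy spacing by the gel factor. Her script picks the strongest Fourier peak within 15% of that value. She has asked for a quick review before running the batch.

Structures within one cell can expand by different factors, probably because their compositions differ. The *Trypanosoma brucei* corset shows a period near 300 nm, an apparent sixfold expansion, when gel, cell length and axonemes suggest about 4.7-fold. A similar mismatch would put her true peak outside the window, yet the script would still return a number. Her axoneme check cannot exclude this, so she should set the window from the corset itself.

1. Select about ten patches near the coverslip, with microtubules parallel to the image plane. Confocal stacks suffice with a pinhole near 0.4 Airy units, 50–100 nm pixels and 100 nm z-steps. Avoid unresolved bundles such as the microtubule quartet.
2. Average only the planes containing that microtubule layer.
3. Compute each two-dimensional Fourier transform and search perpendicular to the microtubules, starting at 0.8–2 times the predicted period. This broad search is the most important change.
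4. Note the dominant band's limits in every patch, using period = 1/frequency.
5. Inverse-transform the band alone, then everything else. The stripes should appear in the first image and largely vanish from the second.
6. Centre the batch window on the measured mean, making it wide enough for the patches from both cell shapes.
7. Report measured period divided by native centre-to-centre spacing beside the gel factor. This local factor is only apparent, because shrinkage in the electron microscopy reference could inflate it.

She can expect roughly 310–470 nm in expanded *L. major*, but must establish the value for her own protocol. Dividing it by the gel factor will not reliably give native spacing.

Both groups also need identical preparation. Adhering live cells to glass flattens them, whereas fixation in solution largely preserves shape, and concentrated sucrose shrinks gels by about a tenth.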